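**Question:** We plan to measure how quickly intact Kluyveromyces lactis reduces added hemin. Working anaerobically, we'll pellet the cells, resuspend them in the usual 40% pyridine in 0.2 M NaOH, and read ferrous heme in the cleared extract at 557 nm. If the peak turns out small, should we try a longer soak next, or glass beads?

**Best answer:** Both would intensify a treatment that is already harsh on cells you need intact. Past what cells tolerate, damage can produce the very signal being sought. The drug MK-8722, for instance, switches on the energy sensor AMPK directly, but high doses also impair respiration. That trips the same sensor and exaggerates the direct effect.

Your overdose may be the pyridine. With the yeast Candida albicans, 40% makes the ferrous signal climb, probably because injured membranes release reductants. I'd suspect the same in your species, so a bigger peak could mean crediting living cells with chemistry that happened during extraction.

Skip the soak and the beads. Wash the pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, spin immediately, and bring only the supernatant to 20%. For your yeast, compare 10%, 20% and 40% washes, keeping the lowest that gives steady scans and adequate recovery after dithionite. If the ferrous peak is still small, incubate longer with hemin.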